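A cocktail of glutamate-receptor drugs is meant to cut off rod and cone signals in isolated mouse retina, so that other light responses can be studied alone. Yet the pathway that signals darkness can keep working, probably because one receptor type is incompletely blocked. Its output may then be mistaken for that of another photopigment.

Fly geneticists likewise use the repressor GAL80 to remove labelling from unwanted neurons. Whole groups can remain labelled, and their fibres are then drawn as part of the target cell. Each method goes wrong when an intended shutdown is accepted without being measured.

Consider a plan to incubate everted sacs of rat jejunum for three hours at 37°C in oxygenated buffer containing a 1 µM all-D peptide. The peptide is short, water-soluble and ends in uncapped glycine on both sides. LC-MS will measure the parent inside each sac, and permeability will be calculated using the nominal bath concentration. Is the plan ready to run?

Using the nominal concentration assumes another unmeasured shutdown, that of proteolysis. D-substitution corresponds to the drugs or the repressor, and terminal glycine, which has no mirror-image form, is the part that escapes. If the outward-facing brush border trims it, the bath will hold less parent than assumed, and permeability will be underestimated.

The analogy cannot supply a rate. On pig jejunum, a glycine-ended all-D peptide can be trimmed despite its D-residues and last only about twice as long as the L form. Reports are mixed, and rat sacs differ in species and in area per volume, so here this is a suspicion that calls for a pilot.

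First obtain the L form's half-life on sacs and provisionally double it. If it were 45 minutes, the resulting 90 minutes would leave 25% at three hours, with a planning range of 6% to 50%. Then sample the D peptide's bath every half hour, calibrating down to 1% of the dose. Follow products clipped at either end or both, as the dominant one may differ between forms. If the parent falls, calculate permeability from its measured concentration over time.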